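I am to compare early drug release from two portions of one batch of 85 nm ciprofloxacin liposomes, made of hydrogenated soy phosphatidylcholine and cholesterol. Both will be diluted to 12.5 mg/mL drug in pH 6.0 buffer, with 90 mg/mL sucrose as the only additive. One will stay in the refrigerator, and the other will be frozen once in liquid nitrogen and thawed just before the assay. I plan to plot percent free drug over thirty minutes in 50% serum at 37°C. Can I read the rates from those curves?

I first ask whether much drug will be free before the clock starts. That happens when polysorbate 20 or Brij 30 goes in before freezing. The thawed sample then carries a burst of free drug, which looks like faster release unless it is separated out. My vials contain only sucrose, so almost nothing will be free after thawing, and a correction would barely move the numbers. I expect the frozen portion to release at roughly half the unfrozen rate. I will plot the raw curves and read the rates directly.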